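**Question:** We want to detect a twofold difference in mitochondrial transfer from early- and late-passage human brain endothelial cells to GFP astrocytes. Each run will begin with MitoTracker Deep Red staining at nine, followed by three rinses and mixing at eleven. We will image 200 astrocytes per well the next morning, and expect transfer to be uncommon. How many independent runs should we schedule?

**Best answer:** Before choosing a number, notice that you need a small molecule to stay in its original compartment overnight. If it escapes, true negatives acquire signal and real contrasts shrink. People selecting enzymes in liposomes meet this when inactive genes are amplified alongside active ones, probably fed by product leaking from the active vesicles.

Two hours after staining, your endothelial cells will still be giving off dye. It can reach every astrocyte, whereas organelles reach only a few. Apparent transfer will be inflated, and a twofold difference could vanish into the background. More runs would only measure that biased value more precisely.

Add a day to each run so that the donors can lose their spare dye. After staining, rinse with PBS, wash five times with medium, and rest them attached in dye-free medium for 24 hours, identically for both passages. Then rinse, harvest and wash the pellet twice. In every run, include donors in 0.4 µm inserts for the full assay. The percentage of positive astrocytes beneath them, minus that with unstained donors, should be near zero. Pilot this schedule, and calculate your replicate number from its run-to-run variation.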